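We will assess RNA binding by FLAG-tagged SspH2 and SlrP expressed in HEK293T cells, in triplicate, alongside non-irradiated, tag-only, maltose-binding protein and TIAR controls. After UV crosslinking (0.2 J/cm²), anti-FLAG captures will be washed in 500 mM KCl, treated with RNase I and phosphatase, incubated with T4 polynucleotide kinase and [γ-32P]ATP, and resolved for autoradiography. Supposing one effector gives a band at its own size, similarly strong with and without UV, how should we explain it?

I first ask what the autoradiograph detects, which is any 32P that stays with a protein through a denaturing gel. Crosslinked RNA should depend strongly on UV, whereas RNA that merely survived the salt wash should separate from the protein in SDS. An unusually stable or naturally covalent RNA adduct is possible, but I have little reason to expect one.

The labelling step also offers ATP to any protein kinase on the beads. SspH2 and SlrP are ubiquitin ligases, so autophosphorylation is unlikely, but either could retain a host kinase. Would 500 mM KCl prevent that? Not reliably, since it is a non-denaturing wash, and a trace of enzyme can label an abundant bait. The preceding phosphatase treatment could even free sites for labelling.

Would the controls cancel this? Tag alone and maltose-binding protein lack the effector's binding partners and phosphorylation sites, so clean lanes there would not establish RNA binding. TIAR only shows that the assay works. The non-irradiated effector is the matched comparison, and it gives the same signal.

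I would therefore explain the band as probable phosphorylation of the effector by a co-purifying host kinase, and would not count it as RNA binding. To check, I would omit polynucleotide kinase, expecting the band to persist, and treat with RNase after labelling, expecting resistance while the TIAR signal falls. Phosphoamino acid analysis would confirm protein labelling. Because this background could hide weak binding, I would also repeat the capture with a denaturing step before labelling and look for a UV-dependent signal.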